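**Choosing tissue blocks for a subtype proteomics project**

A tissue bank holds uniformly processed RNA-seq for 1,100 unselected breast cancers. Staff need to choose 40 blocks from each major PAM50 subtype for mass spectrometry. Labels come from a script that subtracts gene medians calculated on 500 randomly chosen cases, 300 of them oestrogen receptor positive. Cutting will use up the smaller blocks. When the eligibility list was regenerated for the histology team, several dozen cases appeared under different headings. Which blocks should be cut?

**What is happening.** Subtypes overlap, leaving many cancers with two almost identical top correlations. A new random selection nudges the medians and tips those cases across a boundary. Around 5% of labels can differ even with hundreds of reference cases. Small standard errors on the medians offer little reassurance, because a near tie takes very little to overturn.

**What to do before cutting.** Steps 2 and 3 provide most of the improvement.

1. Confirm that the bank has a representative range of hormone receptor and HER2 status, with no major subtype missing. Use either existing run as a provisional classification.
2. Go back to the uncentred log2 values for all 1,100 cases. Average each gene within each provisional subtype. A few borderline cases changing groups will barely move these means.
3. Give every subtype an equal share of the new baseline: baseline(g) = [mean(g,1) + … + mean(g,K)] / K, where g is the gene and K is the number of subtypes included. A pooled mean would favour the abundant luminal cancers. Drop Normal-like from this calculation if it is rare or vanishes in some runs.
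4. Subtract the baseline from the uncentred values, and reassign every case by its highest Spearman correlation with the centroids.
5. Carry out the entire process from about ten random starting selections. For every pair of runs, calculate the fraction of matching labels, which should be near 99%.
6. Mark cases that still change or whose two best correlations are close. If the project needs clear examples of each subtype, choose from the unmarked blocks and state that intermediate cases were excluded.

**Limits.** Keep the baseline for later accessions, provided their quantification and normalisation match. One built on RSEM values should not be applied to FPKM values. A repeatable eligibility list also does not guarantee biologically correct labels.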